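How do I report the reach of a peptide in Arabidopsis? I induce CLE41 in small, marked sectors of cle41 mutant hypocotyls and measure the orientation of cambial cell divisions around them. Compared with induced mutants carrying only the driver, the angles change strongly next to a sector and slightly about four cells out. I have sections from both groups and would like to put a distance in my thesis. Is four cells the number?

Distant cells can shift even when they cannot receive the signal, for instance if overexpression distorts nearby growth. Four may therefore be too high.

Induce the same construct in plants lacking the receptor PXY, alongside driver-only pxy plants, since pxy already disturbs division orientation. At each distance, calculate (cle41 with construct − its baseline) − (pxy with construct − its baseline), with confidence intervals across plants. Report the farthest clear excess with responding cells all the way in. This assumes similar side effects in both mutants. Also check that sector neighbours in pxy stay unresponsive, because related receptors remain.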